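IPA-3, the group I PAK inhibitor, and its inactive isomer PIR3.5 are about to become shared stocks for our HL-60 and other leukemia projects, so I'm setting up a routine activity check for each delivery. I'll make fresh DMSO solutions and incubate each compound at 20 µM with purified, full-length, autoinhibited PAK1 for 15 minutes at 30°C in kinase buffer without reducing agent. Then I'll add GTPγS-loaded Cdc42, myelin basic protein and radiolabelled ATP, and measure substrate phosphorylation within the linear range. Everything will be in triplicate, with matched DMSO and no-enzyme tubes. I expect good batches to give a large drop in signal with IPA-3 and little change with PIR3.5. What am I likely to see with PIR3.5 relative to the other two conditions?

I'll start with whether IPA-3 gets a fair chance to work, since it sets the comparison. It reacts covalently with the regulatory region of autoinhibited PAK1 and prevents activation, while doing little to kinase that is already active. Here it meets full-length, autoinhibited enzyme for 15 minutes before Cdc42 arrives, so the form and order are right. With half-maximal inhibition at a few micromolar, 20 µM should remove roughly 80 to 90 percent of the activated signal. PAK1 would ordinarily be well below micromolar, so it cannot use up the compound.

The disulfide has to survive, and fresh solutions and a buffer without reductant provide for that. Some reductant could come in with the enzyme, as a 1 mM DTT storage buffer diluted a hundredfold would leave 10 µM. I don't know that any is present, but it would weaken IPA-3 rather than make PIR3.5 inhibitory, and it would show up as a poor drop in the very first run.

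PIR3.5 also has a disulfide, so could it inhibit simply by attacking protein thiols? Its hydroxyl groups sit at different positions on the rings, and that difference is what makes it inactive against PAK1 despite the shared bond. Leaving out reductant preserves both isomers without erasing the distinction. Myelin basic protein has essentially no cysteine to modify, and Cdc42 arrives already loaded. A small nonspecific effect remains possible, but I see no route to inhibition on the scale of IPA-3.

Could the readout hide a difference? Staying in the linear range prevents substrate exhaustion from flattening the comparison, matched DMSO accounts for solvent, and no-enzyme tubes give the floor. Triplicates should easily resolve a difference of fivefold or so. Cellular off-target effects do not enter a purified assay.

I therefore expect PIR3.5 to give a signal close to DMSO and well above IPA-3, with IPA-3 falling much of the way towards the no-enzyme background. I would run the batch check as planned.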